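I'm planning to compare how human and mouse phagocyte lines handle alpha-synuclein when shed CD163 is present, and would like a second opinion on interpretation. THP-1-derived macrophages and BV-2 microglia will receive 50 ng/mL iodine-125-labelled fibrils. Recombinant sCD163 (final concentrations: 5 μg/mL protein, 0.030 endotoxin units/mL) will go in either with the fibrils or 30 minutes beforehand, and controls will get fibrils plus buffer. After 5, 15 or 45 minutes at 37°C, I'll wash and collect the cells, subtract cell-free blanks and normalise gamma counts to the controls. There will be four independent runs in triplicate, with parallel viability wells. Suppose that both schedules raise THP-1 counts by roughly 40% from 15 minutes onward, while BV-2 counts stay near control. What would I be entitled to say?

Let's follow a THP-1 macrophage from the moment sCD163 arrives. It also meets 0.030 endotoxin units/mL, roughly 3 pg/mL of lipopolysaccharide. Could that activate it? Rapid effects on uptake generally involve nanograms per millilitre, hundreds of times more. With simultaneous addition, this trace would have to raise counts by 40% within 15 minutes, too soon for much new protein synthesis, and then gain nothing from another half hour of exposure. We can reasonably dismiss that.

Over the first few minutes, fibrils attach to the cell surface. By 15 minutes some are being internalised, and by 45 some are reaching lysosomes, although probably too little label has escaped through degradation to create our difference. Then we wash and collect the cell, with some sticky fibrils still outside. The counter sees both pools, and cell-free blanks only correct for material retained without cells. At these early times, the surface pool could be large enough to carry much of the increase, so we should describe the measurement as cell-associated fibrils.

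A BV-2 cell goes through the same steps with a different set of receptors. It differs in species, cell type, immortalisation and differentiation treatment, and any of those could account for its lack of response.

We can therefore say that sCD163 at 5 μg/mL rapidly increases cell-associated fibrillar alpha-synuclein by about 40% in THP-1 macrophages, without needing pretreatment, and has no detectable effect in BV-2 cells under these conditions. Provided viability is unchanged and BV-2 control counts are well above blank, that is a sound reading of an effect of the protein. It is consistent with enhanced uptake, which we could confirm by chilling the cells and applying a validated surface strip before counting. It doesn't establish a general human versus mouse difference, or tell us whether sCD163 acts on the cells or on the fibrils.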